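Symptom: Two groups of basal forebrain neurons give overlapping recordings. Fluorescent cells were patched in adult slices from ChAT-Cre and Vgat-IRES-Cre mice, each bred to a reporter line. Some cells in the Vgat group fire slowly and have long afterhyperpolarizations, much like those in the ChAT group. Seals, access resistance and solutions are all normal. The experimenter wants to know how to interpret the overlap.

**Likely cause:** The Vgat group may contain cholinergic neurons. Reporter crosses preserve even transient developmental Cre activity, and this driver can mark most cholinergic cells in the region. Recording more cells will not remove that bias.

**Check:** Immunostain both lines for ChAT, because labeling differs across labs and animals. At the recording site, divide the double-labeled count by the reporter-positive count. More than minimal overlap in the Vgat line indicates a mixed population. The ChAT line should score at least 95%.

**Fix:** Replace the Vgat cross with viral labeling. Inject roughly 30 nl of a DIO fluorophore AAV into driver mice at about eight weeks, then patch away from the track four weeks afterward. Validate with Vgat in situ hybridization. If injected Cre-negative littermates show signal, decrease the titer or change the batch.

**What to keep:** Retain a ChAT cross that passes, excluding individuals with evident off-target expression. These crosses usually label very few noncholinergic cells and are about as specific as virus, which needs the same stain.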